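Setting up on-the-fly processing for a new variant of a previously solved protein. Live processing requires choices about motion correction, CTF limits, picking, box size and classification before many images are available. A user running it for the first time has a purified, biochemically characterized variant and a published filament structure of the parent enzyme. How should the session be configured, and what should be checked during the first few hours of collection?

Start with blob picking and single-particle classification, adding helical processing once filaments are visible, because even a variant with normal activity and native gels may not form them. A substitution at or beside a filament contact is a warning, especially with a lowered melting temperature, but only imaging settles it.

1. Confirm pixel size, dose and gain orientation. Use patch motion and CTF correction, initially accepting fits better than 6 Å.
2. Inspect the first 50 micrographs for filaments, free particles and misplaced picks. If filaments are absent, check identically frozen parent enzyme.
3. Size blobs around the parent's repeating oligomer, with a box twice its diameter, binned to about 2 Å per pixel.
4. Run 50 classes at around 20,000 particles, looking for secondary structure and varied views.
5. If filaments appear, trace them separately, treating published symmetry as a starting guess.

Reassess after two hours. Continue if classes sharpen, tilt about 30 degrees if one view dominates, and change grids if they stay featureless.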